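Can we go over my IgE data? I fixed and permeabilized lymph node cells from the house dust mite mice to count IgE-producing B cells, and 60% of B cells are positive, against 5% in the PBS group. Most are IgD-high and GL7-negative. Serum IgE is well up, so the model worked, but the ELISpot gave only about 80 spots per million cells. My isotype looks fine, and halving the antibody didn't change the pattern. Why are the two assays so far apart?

Your flow stain is almost certainly counting B cells that have captured IgE. Naive follicular B cells, which are IgD-high and GL7-negative, carry the low-affinity IgE receptor CD23 and become coated as serum IgE rises. A cell that had switched to IgE would have lost IgD. The antibody is detecting real IgE, so neither the isotype nor titration would expose this. ELISpot measures secretion, and 80 per million is plausible.

The quickest check is to stain unpermeabilized cells for IgE and CD23. Capture predicts much the same 60%, with the two signals rising together.

To count producers, saturate surface IgE with excess unlabeled anti-IgE, such as RME-1, then fix, permeabilize and stain with the same clone labeled. Include a blocked, unpermeabilized tube, which should be negative. Gate IgD-negative cells with bright intracellular IgE, separating germinal center cells (B220, GL7, CD95) from plasma cells (CD138). Keep B220-low events, or you'll lose the plasma cells, and exclude basophils with CD49b. Collect one to two million cells, since your ELISpot predicts only about 0.008% secretors. Flow may come out somewhat higher because germinal center cells secrete little.

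If blocking is incomplete, strip live cells in ice-cold acid buffer at about pH 4 for a minute and neutralize before staining. Meanwhile, report the ELISpot as your count of IgE-secreting cells.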